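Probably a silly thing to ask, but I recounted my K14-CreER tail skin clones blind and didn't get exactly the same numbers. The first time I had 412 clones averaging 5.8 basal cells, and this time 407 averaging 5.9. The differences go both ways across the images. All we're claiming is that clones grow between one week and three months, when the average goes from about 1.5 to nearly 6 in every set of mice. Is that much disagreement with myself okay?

Yes, that's very good agreement. Your counts differ by about 1% in clone number and 2% in mean size, with no consistent direction, against a nearly fourfold increase seen in every set of mice. A few borderline cells or touching clones will always be called differently.

There's no need for a third count. Use one set throughout, preferably the blind one, mention the recount agreement in your methods, and run the statistics with the mouse as the unit of replication.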